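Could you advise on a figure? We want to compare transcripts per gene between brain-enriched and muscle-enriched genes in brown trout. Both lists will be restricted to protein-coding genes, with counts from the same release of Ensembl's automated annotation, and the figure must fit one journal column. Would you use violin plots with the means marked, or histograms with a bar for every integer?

Mismatched annotation versions are the usual worry, but your single release rules that out. I'd look instead at the assumption that a machine-made count is exact all the way up. Any recording system with a maximum assigns that maximum to everything beyond it, and smoothing can disguise the resulting edge as a natural taper.

In Atlantic salmon, Ensembl release 112 shows such an edge at ten transcripts per gene, probably imposed by the pipeline. I can't say that brown trout does. If so, the tissue with more isoform-rich genes would lose more from its mean, and your violins would make the tissues look too similar.

Use the histograms, and before drawing them, list the frequency of every count in the complete annotation, without your protein-coding filter. Look for a sudden stop, particularly one with genes heaped against it. If you find one, end the axis there, label the final bar as possibly including higher counts, and print each tissue's fraction above it. Calculate any means without those genes in either list, and say so in the legend. If the tail fades smoothly into isolated high values, keep every gene.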